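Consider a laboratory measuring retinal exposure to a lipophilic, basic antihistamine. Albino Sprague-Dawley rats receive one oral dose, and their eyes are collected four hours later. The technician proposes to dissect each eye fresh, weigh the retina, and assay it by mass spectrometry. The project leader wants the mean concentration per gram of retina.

Fresh dissection is appropriate here. It misleads when melanin concentrates a drug in the pigment epithelium and choroid, so that specks of those layers inflate the retinal value. Such eyes benefit from 90 minutes in 10% formalin before separation. These rats, however, are albino and have no melanin depot, so a trace of neighboring tissue contributes little drug. Fixing could also lower posterior tissue concentrations in albino eyes by roughly a third to a half. The technician should isolate the retinas promptly, then weigh, extract and assay them as proposed.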